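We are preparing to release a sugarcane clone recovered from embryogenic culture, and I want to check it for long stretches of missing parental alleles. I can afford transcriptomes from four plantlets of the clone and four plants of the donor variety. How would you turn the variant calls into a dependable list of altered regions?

Most people would begin by intersecting the four plantlets' calls. That suits point markers, but in one triploid banana line it erases a large loss most plantlets carry, because plants differ and can be chimeric. Sugarcane may or may not do likewise, so allow for it.

Compare each plantlet individually with the donor, mapping homozygous calls at sites heterozygous in every donor sample. List all clusters spanning adjacent genes, even unshared ones. Before release, genotype those regions in DNA from dozens of plantlets and from several organs of a few.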